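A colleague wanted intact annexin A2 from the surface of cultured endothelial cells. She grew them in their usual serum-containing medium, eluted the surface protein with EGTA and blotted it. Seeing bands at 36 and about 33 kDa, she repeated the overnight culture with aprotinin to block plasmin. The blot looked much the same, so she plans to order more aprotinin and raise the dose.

More aprotinin is unlikely to help. That 33 kDa band can come mainly from a chymotrypsin-like activity, probably supplied by the serum. Plasmin makes a fragment of almost identical size, so blocking either enzyme leaves the other cutting. She should add fresh 30 µM chymostatin together with 0.66 µM α2-antiplasmin from the start of the incubation, then blot with a C-terminal antibody. Because the evidence is qualitative and from one endothelial line, she should include untreated and single-inhibitor wells. Protection has worked when almost nothing runs below 36 kDa.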